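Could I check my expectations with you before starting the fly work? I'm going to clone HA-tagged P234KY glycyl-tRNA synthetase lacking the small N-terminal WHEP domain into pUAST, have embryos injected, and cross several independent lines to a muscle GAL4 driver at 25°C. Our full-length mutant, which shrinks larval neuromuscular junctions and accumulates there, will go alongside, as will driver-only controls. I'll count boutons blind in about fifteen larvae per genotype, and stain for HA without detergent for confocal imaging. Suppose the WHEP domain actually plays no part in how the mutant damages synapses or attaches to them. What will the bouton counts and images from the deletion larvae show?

Your two readouts respond to different things. Bouton counts report synaptic growth regardless of the tag, while staining without detergent reports HA that antibody can reach, mainly outside the cells. If the deletion protein were absent, both would resemble the driver-only controls, just as they would if WHEP were required.

That makes poor expression or instability the main risk, but it would have to push all your lines below the damaging dose. WHEP is a small, separately folded appendage that the catalytic core doesn't need in order to fold, and several independent insertions protect you against a poorly expressing site. I'd expect some variation in severity, but wholesale loss is unlikely. An anti-HA western of larval body wall would confirm comparable levels.

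Fixation or dissection damage could also let antibody into the muscle and expose intracellular protein. That should give diffuse or patchy staining, though, which is unlikely to mimic a signal outlining boutons across larvae. Your driver-only animals will show any nonspecific antibody binding.

So if WHEP plays no part, your deletion larvae should look like the full-length mutant. They should have smaller junctions with fewer boutons than driver-only controls, reduced to about the same extent at comparable expression. The images should show HA accumulating at the junctions in both mutant genotypes, with only background in the controls. That result would show that the domain is dispensable for both the damage and the accumulation.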